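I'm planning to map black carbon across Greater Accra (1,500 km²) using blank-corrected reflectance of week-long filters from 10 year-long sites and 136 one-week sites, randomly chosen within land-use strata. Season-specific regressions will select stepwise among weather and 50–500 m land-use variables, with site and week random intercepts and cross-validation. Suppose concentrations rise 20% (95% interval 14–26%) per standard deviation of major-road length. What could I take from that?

If this estimate proved misleading despite clean blanks and good cross-validation, I would first suspect that neighbouring sites shared sources the predictors missed. Site intercepts handle repeated measurements but not correlation between sites, so the interval could be too narrow. Yet 146 sites across 1,500 km² gives roughly one per 10 km², with neighbours typically a kilometre or more apart, while roadside increments fade over a few hundred metres. On the log scale, the estimate is about 0.18 with a standard error near 0.026. That error would have to grow about 3.6-fold to reach zero, equivalent to losing over 90% of the effective sample. Some clustering is likely, but hardly that much.

Next I would look at stepwise selection, since the interval ignores the search among variables and buffer sizes. This can inflate the winning coefficient, and cross-validation misses it unless selection is repeated within folds. Still, searching a few dozen candidates will not plausibly create an effect of seven standard errors, particularly for such a direct source of soot.

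Finally I would go back to the filters. A week in heavy traffic can darken one enough that reflectance responds less to additional soot, which blanks cannot reveal. It is worth checking the darkest filters against the working range, but this would tend to compress the road gradient and so would not explain it away.

I would take the result as good evidence that black carbon is higher where there is more major road nearby, by about 20% per standard deviation for that buffer and season, with the other selected predictors held constant. Traffic is the likeliest explanation, and the term is reasonable to use for mapping comparable locations in Accra. The true uncertainty is probably somewhat wider than 14–26%, and the coefficient does not directly predict what building or removing a road would do.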